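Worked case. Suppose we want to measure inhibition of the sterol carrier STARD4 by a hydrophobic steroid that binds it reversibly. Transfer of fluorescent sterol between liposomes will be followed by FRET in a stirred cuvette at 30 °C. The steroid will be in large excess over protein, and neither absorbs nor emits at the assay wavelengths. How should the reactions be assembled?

Optical interference is the familiar concern, but this compound is invisible at our wavelengths. More relevant is that the assay's substrate is also a solvent for its inhibitor. Occupancy established in water may fall when an oily phase arrives and takes its share.

The Aster sterol carriers give a warning. After preincubation with excess steroid, they show a dose-dependent lag and then rapid transfer, probably as steroid passes into the liposomes. Adding protein last nearly abolishes the lag, and inhibition is partial either way. If STARD4 behaves similarly, early slopes after preloading would flatter the compound. That is only a suspicion, so test both orders.

In one series, incubate steroid with liposomes for two minutes and start with protein. In the other, incubate protein and steroid at twenty times final concentration for ten minutes, then dilute twentyfold into liposomes. Match final concentrations and solvent, and record several doses every ten seconds for at least ten minutes. A lag confined to the second series would support redistribution. In that event, calculate inhibition from the protein-last slopes, corrected for protein-free transfer.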